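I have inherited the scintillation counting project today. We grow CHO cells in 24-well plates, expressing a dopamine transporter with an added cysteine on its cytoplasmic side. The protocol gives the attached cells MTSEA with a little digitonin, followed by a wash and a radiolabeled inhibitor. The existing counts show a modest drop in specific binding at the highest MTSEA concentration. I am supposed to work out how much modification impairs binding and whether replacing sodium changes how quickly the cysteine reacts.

What does a drop in counts tell me? It is the share of transporters that reacted times the share of binding each one lost. A well containing many untouched transporters could look just like a well of fully modified, mildly impaired ones. I cannot count on MTSEA crossing the membrane, even at millimolar levels, and nothing in the protocol shows that its digitonin dose is enough.

My first plates therefore need to be a grid. I will cross 0, 10, 15, 25, 35 and 50 μg/mL digitonin with MTSEA from 1 μM to 5 mM, expose for five minutes, wash, and measure binding. Every detergent dose needs its own reagent-free wells to define 100%, plus wells with excess unlabeled inhibitor so that I can subtract nonspecific counts. A dose borrowed from another cell line would be only a guess.

I want the lowest dose beyond which inhibition stops growing, provided the reagent-free wells still bind well. The counter cannot distinguish detached cells from lost binding, so I will inspect the monolayers after washing. Substrate uptake should collapse at a working dose, which makes it a useful check on permeabilization but useless as my readout. Only if residual binding holds steady against both more digitonin and more MTSEA will I entertain a partly functional modified protein.

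Next I will treat the parent transporter, without the added cysteine, at the chosen dose. For both constructs, k = ln(2)/(t × IC50), using 300 seconds and a molar IC50. I need the parent to react much more slowly before I attribute the mutant's rate to our site.

Sodium comes last. I will replace it during modification only and return all wells to one binding buffer. A higher k would suggest a more open cytoplasmic pathway.

If we ever switch to membrane fragments with the cytoplasmic face already exposed, I can drop the detergent grid.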